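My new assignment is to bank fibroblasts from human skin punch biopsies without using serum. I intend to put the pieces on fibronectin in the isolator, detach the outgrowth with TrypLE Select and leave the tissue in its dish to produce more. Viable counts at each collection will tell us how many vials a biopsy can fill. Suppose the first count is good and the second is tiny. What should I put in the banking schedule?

My instinct would be to write down one harvest per biopsy, but that assumes an empty dish means the skin has stopped releasing cells. I know of a system where that reasoning fails. Human atrial explants on fibronectin, in serum-free medium in an isolator, give a normal first enzymatic harvest and then sparse or clumped growth. Cells can still come out, only to appear to lose their hold and move back into the tissue. Fresh fibronectin gives those cultures a robust second harvest. The likely reason is that the enzyme takes the coating off and the medium does not replace it.

Whether skin behaves this way isn't established, so a fall in my yields calls for a direct check.

First, I will look at the poor dishes before throwing anything away. Aggregates or bare plastic should make me suspect adhesion.

Second, I will share the next specimen equally among replicate dishes, so that both treatments start with comparable tissue from one donor. I will grow and collect the first outgrowth as usual.

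Third, right after that collection, I will cover the surface in half the dishes with 10 µg/mL fibronectin in saline for 30 minutes. I will then replace the solution with complete serum-free medium and keep culturing the explants. This is the step that tests the idea, and good attachment in the first round is no reason to omit it.

Fourth, I will simply refeed the remaining dishes. They will show me what my original routine delivers from the same specimen.

Finally, I will harvest every dish after the same interval and compare viable counts, since extra growing time for either set would confuse the result.

If second collections turn out to be healthy from the start, plain refeeding stays. If they drop and the recoated dishes do better, the fibronectin step goes into the banking schedule.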